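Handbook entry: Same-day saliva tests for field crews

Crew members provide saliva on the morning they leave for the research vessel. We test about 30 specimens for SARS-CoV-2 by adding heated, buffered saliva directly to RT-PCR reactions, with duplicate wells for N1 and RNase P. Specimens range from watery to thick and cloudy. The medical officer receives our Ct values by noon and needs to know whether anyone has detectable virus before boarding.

1. Heat specimens at 95 °C for 30 minutes, cool them closed, and mix with an equal volume of 2× TBE-Tween. Do all mixing now so that debris has time to sink.
2. **Rack the tubes upright at room temperature for at least five minutes, untouched.** Mixing before loading seems sensible for uneven specimens, but it can carry over particles that raise Ct and hide infections.
3. Move 5 µL from the top layer into 15 µL of master mix. Keep clear of the sediment, and do not remix for duplicates. If you stir it up, repeat the wait.
4. Apply our validated cutoff, but treat negatives cautiously. Even settled, clear specimens can lose viral signal with RNase P intact. A separately spiked aliquot checks interference more directly.
5. Extract RNA or request a swab when a spike fails or infection is suspected, because dilution and reheating are not dependable fixes.
6. Before adopting this procedure, compare mixed and settled portions of a few dozen individually spiked negative salivas. Findings elsewhere are inconsistent, and our reagents may behave differently.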